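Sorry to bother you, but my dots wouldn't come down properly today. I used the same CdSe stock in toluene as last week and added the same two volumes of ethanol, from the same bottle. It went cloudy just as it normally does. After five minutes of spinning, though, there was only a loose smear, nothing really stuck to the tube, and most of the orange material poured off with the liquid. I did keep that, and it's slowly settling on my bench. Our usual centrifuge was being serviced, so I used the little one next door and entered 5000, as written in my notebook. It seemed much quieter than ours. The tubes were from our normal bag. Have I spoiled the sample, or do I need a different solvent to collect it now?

Your sample is almost certainly fine, and you don't need a different solvent. Most likely your notebook means 5000 × g and the little centrifuge was set to 5000 rpm, which in a small rotor gives only about 1500 to 2500 × g.

- Check the units on both machines, or ask someone who uses your usual one.
- Swirl the saved liquid, return it to the tube with the smear, and spin it, balanced, at 5000 × g (RCF mode) for five minutes.
- If the little machine can't reach that, use its top speed for 15 to 20 minutes.

You should get a firm pellet under nearly colourless liquid. If the liquid is clear but still orange, add another volume of ethanol and respin. Redissolve the pellet in toluene before it dries hard.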